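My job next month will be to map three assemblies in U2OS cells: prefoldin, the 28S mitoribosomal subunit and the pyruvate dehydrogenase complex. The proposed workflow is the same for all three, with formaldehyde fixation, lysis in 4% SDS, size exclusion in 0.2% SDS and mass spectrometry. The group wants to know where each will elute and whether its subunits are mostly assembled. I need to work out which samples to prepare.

I can't predict positions from assembled masses until I know that each complex survives the preparation. In SDS, only crosslinks will be holding the subunits together.

Prefoldin stays intact in U2OS cells fixed with 6% formaldehyde for 30 minutes. The 28S proteins emerge entirely as monomers, so that target needs its own preparation. Insufficient crosslinking is the likely reason, though it hasn't been proved. Pyruvate dehydrogenase is also in the matrix, but its location doesn't tell me how it will behave.

1. I'll set aside unfixed cells for native extraction and native size exclusion, which resolves 28S well. This is the change that matters most.

2. I'll fix the remaining cells with 6% formaldehyde for 30 minutes at room temperature. Tubulin should be mostly larger than dimers, and GAPDH mostly no larger than tetramers. Those markers look fine even when 28S runs as monomers, so they can't vouch for my targets.

3. Before using the column, I'll blot fixed and unfixed SDS lysates for a pyruvate dehydrogenase subunit, without reversing the crosslinks. I want to see a shift to high mass in the fixed lane, and I'll blot a prefoldin subunit for comparison.

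4. I'll keep aliquots from before and after spinning and filtering, heat them at 95 °C for 30 minutes to undo the crosslinks, and compare them by blot. A drop would mean that clarification is removing my target.

5. If pyruvate dehydrogenase shifts and is recovered, I'll include it in the SDS run and check that its subunits co-elute. Otherwise I'll start with native separation. Should that be unsuitable, another formaldehyde concentration or an NHS-ester/diazirine reagent is the first thing to try, with no assurance of success.

I won't report a late peak from fixed cells as proof of an unassembled pool. I'll grow enough cells for both preparations, with prefoldin assigned to the fixed one and 28S to the native one.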